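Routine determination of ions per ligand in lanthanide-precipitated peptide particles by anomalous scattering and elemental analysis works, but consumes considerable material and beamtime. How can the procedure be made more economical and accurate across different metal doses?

Use small-scale elemental analysis for the full dose series, and reserve anomalous scattering for two or three doses where the metal's distribution matters.

- Prepare 50 to 100 µL samples in triplicate at about six doses, concentrated around saturation. Hold pH and aging time constant, since both affect uptake.

- Measure metal and peptide in the same dissolved pellet, so recovery losses cancel. If the peptide contains sulfur and the buffer doesn't, ICP-OES can give both. Otherwise, use UV absorbance or amino acid analysis.

- At low doses, skip washing, which strips weakly bound ions. Correct for trapped liquid using pellet weight and supernatant concentration, and include a peptide-free control for metal precipitation. With excess metal, wash briefly, since particles may accumulate unbound salt that this correction misses.

- At low doses, supernatant depletion of metal and peptide is usually enough. At large excess, analyze the pellet, because the difference becomes too small.

- Collect five or six energies below the L3 edge, evenly spaced in f′, oscillating a small sample plug in one capillary. Test the reduced set on existing data first.

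- Fit all energies together, with peptide volume fixed and internal water included, to stop density trading against metal content. Each sample's supernatant provides a background with the right free metal concentration, but won't remove accumulated salt. With excess metal, allow a separate lanthanide salt phase and count only the peptide phase's ions as bound. Scattering can't uniquely divide the two, so check against washed pellets.

For many routine samples, an Arsenazo III plate assay on digests, checked against ICP, is cheaper still. Scattering remains preferable when particles won't separate cleanly.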